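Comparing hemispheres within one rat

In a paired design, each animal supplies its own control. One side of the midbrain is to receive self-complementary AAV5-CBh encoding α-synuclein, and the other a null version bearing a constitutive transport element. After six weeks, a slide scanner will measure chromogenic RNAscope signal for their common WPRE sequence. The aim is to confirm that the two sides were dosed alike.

Pairing cannot cancel a difference between vectors. This null gives sparser signal even at a 1.5-fold dose, and because the reason remains unknown, a paler side need not be underdosed. Match titers by droplet digital PCR, then inspect how fully the signal covers each target. In a few rats taken before degeneration, also compare each side's staining with its vector DNA. If the null side holds less DNA, check the lot and injection. If it is paler with equal DNA, leave the dose unchanged and disregard density when comparing delivery.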